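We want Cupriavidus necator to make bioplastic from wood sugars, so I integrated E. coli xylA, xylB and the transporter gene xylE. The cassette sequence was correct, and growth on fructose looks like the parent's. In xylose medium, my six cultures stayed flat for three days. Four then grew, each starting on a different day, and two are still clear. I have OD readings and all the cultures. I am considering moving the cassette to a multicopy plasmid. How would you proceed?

The usual response to poor growth is to raise expression, but that assumes the cells have too little of something. If one component is already harmful, extra copies make matters worse. Your staggered starts suggest that mutants are taking over, and their mutations can tell you what to change.

There is a precedent in Pseudomonas taiwanensis carrying a XylE-containing xylose module. E. coli araE can impair its growth on arabinose even in single copy under the native promoter, whereas araCBAD alone works well. Results elsewhere are mixed, and your host may really need its transporter, so test the idea as follows.

1. Freeze samples of the four grown cultures and the original strain. Keep the lineages separate, because independent changes in the same gene are your best evidence.
2. Streak each grown culture for single colonies. One batch may have supplied enough selection.
3. Preculture the isolates and original clones on fructose, then follow them on xylose and fructose for up to a week from equal starting densities. Fructose alone can hide a defect that appears only with xylose.
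4. Record the lag and, separately, the slope of ln(OD) against time. A short lag that survives passage on fructose points to a heritable change.
5. Sequence fast isolates from each lineage, starting with the cassette and its promoters. Move to whole genomes if it is unchanged.
6. Treat repeated stops or frameshifts as a reason to remove that gene. For missense changes, delete the gene to see whether it is still needed. If an altered xylB helps but its deletion abolishes growth, keep the altered allele. Lower kinase activity would be plausible, but would take an assay to establish.
7. Rebuild the candidate change in the unevolved strain, and require both lag and rate to match the isolates.

Take that verified cassette into polymer production. If nothing points to a harmful component, then explore expression in small, graded increases.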